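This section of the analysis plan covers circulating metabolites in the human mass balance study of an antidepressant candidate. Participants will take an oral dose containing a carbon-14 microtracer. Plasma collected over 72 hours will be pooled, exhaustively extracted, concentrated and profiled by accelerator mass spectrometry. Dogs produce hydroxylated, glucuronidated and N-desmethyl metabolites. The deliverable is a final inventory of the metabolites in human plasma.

Radioprofile peaks record where the label sits once preparation ends. A hydroxylated metabolite that breaks down along the way may be counted entirely as N-desmethyl drug, even with excellent recovery.

The inventory will therefore stay open until unpooled aliquots, kept frozen from collection and spanning the 72 hours, have been examined. Each will undergo a single cold protein precipitation and immediate high-resolution LC-MS alongside the concentrated extract. Anything seen only with this brief preparation will count as circulating, with no amount assigned, and its breakdown product will be flagged as possibly overestimated.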